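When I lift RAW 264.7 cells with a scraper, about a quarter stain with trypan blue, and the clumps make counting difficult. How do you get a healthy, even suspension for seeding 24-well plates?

I'd grow them on non-tissue-culture-treated dishes and lift them with cold PBS and EDTA. Scraping is probably tearing the cells, and the released DNA holds the clumps together.

Harvest at 70 to 80% confluence. Rinse with calcium- and magnesium-free PBS, add 5 ml of the same PBS, chilled and containing 2 to 5 mM EDTA, per 10 cm dish, and leave at 4°C for 10 minutes. Pipette the cells off gently into an equal volume of complete medium and spin at 200 g for 5 minutes. Flick the pellet loose and resuspend in 1 ml before diluting, since clumps separate better in a small volume. A 40 µm strainer removes any that remain. Count within a few minutes of adding trypan blue, aiming for over 90% viability.

For cells already on treated plastic, try Accutase for 5 to 10 minutes, then one light pass with a cell lifter if needed. It can reduce some surface markers, so allow a day's recovery. If viability stays low, passage earlier, as overgrown cultures deteriorate quickly.

Seed 1 to 2 × 10⁵ cells in 500 µl per well for next-day use, remixing the tube between rows. Rock the plate in both directions, because swirling gathers cells in the centre, and rest it on the bench for 15 minutes before incubating.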